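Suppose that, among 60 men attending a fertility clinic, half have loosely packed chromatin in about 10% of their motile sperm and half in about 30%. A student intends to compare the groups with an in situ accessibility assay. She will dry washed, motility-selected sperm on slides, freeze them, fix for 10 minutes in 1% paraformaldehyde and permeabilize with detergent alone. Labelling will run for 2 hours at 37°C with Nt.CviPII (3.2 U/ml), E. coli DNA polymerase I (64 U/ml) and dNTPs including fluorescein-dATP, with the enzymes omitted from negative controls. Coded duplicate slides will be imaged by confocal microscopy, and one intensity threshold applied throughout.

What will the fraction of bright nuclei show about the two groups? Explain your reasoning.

Let's start with what makes a nucleus bright. Nt.CviPII nicks DNA at short, frequent sites that it can reach, and polymerase I extends from those nicks, incorporating fluorescein-dATP. Tightly packed, disulfide-linked protamine chromatin largely excludes the enzymes, while loose chromatin admits them.

We might worry that detergent alone leaves every sperm nucleus closed. But detergent opens the membranes, helped by drying and freezing, and the light fixation adds little obstruction. The remaining barrier is the packing that we want to measure. Adding a reducing agent to decondense the heads would tend to erase that contrast.

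Next we have to ask about existing breaks, because the polymerase can label those without any nickase, and omitting both enzymes won't reveal this. For damage to dominate, it would need to brighten a share of sperm comparable to the 20-point gap between groups. Motility selection depletes fragmented sperm, often to roughly a few percent or a tenth of the cells. Damage also tends to accompany poor packing, so some of those cells are ones we would count anyway, and in accessible nuclei two hours with a frequent nickase should add many more starting points. We therefore expect a modest background that is unlikely to hide or reverse the difference. A polymerase-only slide would measure it directly.

So we should see mostly dim nuclei with a bright subpopulation in both groups, and a clearly larger bright fraction in the men with more loosely packed sperm. The values should be roughly 10% and 30% if the threshold separates the two populations well. Threshold placement and background labelling may shift those figures and compress the threefold ratio, but the comparison should reflect the real difference in accessibility.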